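A test timed for prompt responders cannot distinguish delay from failure. The inhibitor MG132, added as chromosomes separate, arrests some human cells, yet fly S2 cells finish dividing. They look insensitive, but arrest if dosed half an hour to an hour earlier, probably because uptake is slow. A negative result may thus describe only the schedule.

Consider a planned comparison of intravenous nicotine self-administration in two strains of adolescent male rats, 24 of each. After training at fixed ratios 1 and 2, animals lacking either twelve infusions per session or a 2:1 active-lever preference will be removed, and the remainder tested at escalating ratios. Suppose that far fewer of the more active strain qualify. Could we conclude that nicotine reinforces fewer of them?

The verdict comes at one early moment, so anything slower is scored as missing. Rats that take substantial nicotine but press both levers may resemble the fly cells. Some discriminate once ratios rise, probably because indiscriminate pressing then earns too little. Removing them can turn a difference in pace into an apparent difference in reinforcement. We could conclude only that fewer qualified early.

The fly experiment is rescued by starting sooner, whereas this one must follow its subjects further. Include concurrent saline controls for each strain, and replace the twelve infusions with the upper 95% confidence limit of their mean for the same three sessions. Advance rats exceeding it even without lever preference, and count those reaching 2:1 during escalation as late acquirers. Then report acquisition after ratio 1, after ratio 2, and with late acquirers included.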